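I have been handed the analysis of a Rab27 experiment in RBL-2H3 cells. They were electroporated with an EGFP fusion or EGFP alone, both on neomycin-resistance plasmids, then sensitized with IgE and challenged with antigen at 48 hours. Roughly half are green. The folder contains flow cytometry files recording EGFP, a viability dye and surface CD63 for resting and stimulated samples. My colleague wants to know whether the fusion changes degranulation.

With only half the cells expressing, my first concern is whether the others hide the effect. That happens when the measurement pools a whole well, as β-hexosaminidase release does. Untransfected cells secrete into the same liquid and cut the apparent difference roughly in half. For that assay I would consider 0.6 mg/ml G418 from 24 to 48 hours, which can bring these cells to nearly 90% positive.

These files, however, record EGFP and CD63 for each cell. I can identify the transfectants directly, and negative cells contribute nothing to their CD63 values. Selection would cost cells and add a drug exposure without solving any problem here.

I will do the ordinary analysis. After checking compensation, I will gate live singlets, then EGFP-positive cells, using comparable expression ranges for both constructs. I will calculate the antigen-induced rise in surface CD63 over each construct's resting sample. Then I will compare the fusion with EGFP alone, treating independent electroporations as the replicates.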